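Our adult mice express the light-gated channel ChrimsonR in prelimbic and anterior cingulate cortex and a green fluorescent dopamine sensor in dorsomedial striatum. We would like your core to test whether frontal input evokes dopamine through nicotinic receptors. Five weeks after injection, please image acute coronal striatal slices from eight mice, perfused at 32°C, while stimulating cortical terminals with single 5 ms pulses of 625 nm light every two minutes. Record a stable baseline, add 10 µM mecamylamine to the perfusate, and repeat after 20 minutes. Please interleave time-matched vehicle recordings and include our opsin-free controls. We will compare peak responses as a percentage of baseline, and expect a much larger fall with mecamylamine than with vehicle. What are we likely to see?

The prediction requires that cortical terminals recruit a nicotinic pathway within the slice, that the optical signal reports dopamine, and that any fall can be attributed to the drug.

Prelimbic and anterior cingulate axons innervate dorsomedial striatum, and five weeks allows ChrimsonR to reach their terminals. Coronal slicing may separate these from their cell bodies, but severed terminals still release glutamate when illuminated. The remaining circuit is local: glutamate excites cholinergic interneurons, whose acetylcholine triggers release through nicotinic receptors on dopamine axons. A single brief pulse favors the synchronous firing this requires, and two-minute intervals allow substantial recovery.

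Mecamylamine at 10 µM for 20 minutes should block most of that nicotinic drive. Its block is use-dependent, but spontaneous interneuron firing and the test pulses supply channel openings. Some NMDA receptor inhibition is possible, although it is weaker at this concentration and unlikely to explain a large loss of a response driven mainly through AMPA receptors. Rundown and bleaching are covered by the time-matched vehicle recordings, while the opsin-free controls reveal light artifacts.

The least secure assumption is that a red-activated opsin ignores the light used to image a green sensor. ChrimsonR retains appreciable blue sensitivity, so bright excitation could depolarize the terminals and depress transmission before the test pulse. Opsin-free slices would not reveal this. However, sensor imaging can use irradiances far below those needed to fire terminals, and both treatment groups receive the same illumination. Such cross-activation would chiefly weaken the baseline response, which is inspected before drug addition, and would not create a selective fall with mecamylamine. It therefore does not overturn the comparison.

The likely result is a brief dopamine transient after each pulse that is greatly reduced, possibly to near the noise, by mecamylamine. Vehicle responses should remain near baseline or decline modestly, and opsin-free slices should show no comparable transient. That pattern would support frontal input evoking dopamine through nicotinic receptors, and the experiment should proceed as planned.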